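A trace of silicone oil around a tiny aperture is harmless when a pure lipid membrane is formed across it. A lipid-polymer blend given that pretreatment can leak current, possibly because the oil disturbs its seal. The blend then seems a poor insulator, although hexadecane alone suits both materials.

Maize rankings can be equally conditional. A line that resists fungal contamination at the customary 31 °C may do no better than a susceptible line at 35 °C, probably because heat weakens its defences. In both cases, uniform treatment rewards whichever candidate the treatment happens to suit.

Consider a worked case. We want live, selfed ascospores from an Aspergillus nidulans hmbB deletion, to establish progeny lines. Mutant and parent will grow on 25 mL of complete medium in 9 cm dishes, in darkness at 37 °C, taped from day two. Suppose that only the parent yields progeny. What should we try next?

Plate closure, like the oil, is inherited from work on a tolerant subject. Like the screening temperature, it samples one point in a range. Abandoning the mutant would confuse failure at that point with inability to self.

Unlike the membrane fault, however, this one is not cured just by omitting something. The mutant makes tiny, nearly barren cleistothecia on ordinary plates whether taped or not. Normal-sized ones form on deep, unsealed agar, probably because partial oxygen restriction suits it better than strong restriction.

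Pour 40–45 mL per dish, never seal the lids, and pick large bodies from the colony perimeter. Spores become abundant at four to six weeks, but expect viability to slide from roughly 1% at two weeks to none at six. For progeny, therefore, harvest at two and four weeks, pool cleistothecia, and plate a few thousand spores from the first harvest and about 100,000 from the second, spread over several dishes.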